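In the Drosophila ebony e^1 stocks Bloomington #1658 and #8443, PCR across the annotated exon 2 transposon insertion gives a roughly wild-type-sized band. An assay that expects the insertion to enlarge or abolish that band would therefore call mutants wild type. Results differ between labs, so check your own stock before crossing.

The cause is unknown. The lesion may lie elsewhere, possibly in exon 3, or the insertion may be real but missed by the primers.

Run your planned primers on homozygous e^1 adults, recognizable by their dark bodies, alongside wild type, known heterozygotes and a no-template control. If that control shows a band, eliminate the contamination and repeat. Otherwise, act on the result:

1. If all three genotypes are distinguishable, keep e^1 and your assay.
2. If e^1 gives no band, confirm that its DNA amplifies at another locus, then try long-range PCR or add a transposon primer to detect the insertion junction.
3. If e^1 amplifies but it or heterozygotes look wild type, that assay cannot genotype your cross. Switch to e^11, or, if you need e^1, first try repositioned primers or a transposon primer. Other options are a linked sequence polymorphism or a balancer chromosome with a marker visible in larvae, though many balancers carry ebony mutations themselves. Validate any replacement on known genotypes.

If you simply need an ebony mutant that PCR can identify, use e^11 (Bloomington #497). Primers flanking its deletion give a product about 500 bp shorter than wild type. Performance in heterozygotes and single flies isn't established, so confirm that known heterozygotes show both bands with your extraction method.

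To verify loss of Ebony in e^11, use a western blot alongside wild type rather than mRNA levels, because adult males lack detectable protein despite elevated mRNA. A workable blot uses 15 flies per sample and one rabbit polyclonal anti-Ebony antibody at 1:1000 in 3% BSA. Titrate your own antibody.

Switching alleles could change your phenotype, so confirm key phenotypes by RNAi (Bloomington #28612 is workable). To limit genetic background effects, a workable precaution is to outcross to your control strain for six generations.

Whether the problem extends to other e^1 stocks, e^1 on balancers or other unconfirmed classical alleles isn't established, so check them too. Balancers usually cannot be homozygous, so compare known carriers with non-carriers. Scoring dark adults remains appropriate when ebony is just a visible marker, as does flanking or three-primer PCR for an insertion confirmed in your own stock. Start the cross once your method separates the genotypes you need.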